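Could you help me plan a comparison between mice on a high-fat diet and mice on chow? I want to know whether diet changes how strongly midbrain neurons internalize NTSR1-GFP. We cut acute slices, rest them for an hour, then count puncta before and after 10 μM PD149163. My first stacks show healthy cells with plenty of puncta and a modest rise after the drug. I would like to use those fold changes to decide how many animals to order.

Fix the baseline before calculating animal numbers. Cutting probably releases neurotensin, so your cells may have internalized receptors while resting. That inflates the denominator of your fold change and leaves fewer surface receptors to respond. A dietary difference in peptide release could even masquerade as altered trafficking.

1. Add the reversible antagonist SR48692 at 1 μM during recovery (30 minutes, 33 °C) and throughout room-temperature holding, for both diets.
2. Withdraw it only when a slice enters the imaging chamber, in carbogenated ACSF at 31–34 °C. Keep washout times equal.
3. Collect your baseline, add PD149163 and image every 15 minutes for an hour. At 10 μM, it works despite carryover.
4. Compare each slice with its own baseline, including untreated and continuously blocked controls.
5. Estimate variation between mice from these new data, and power the study for the smallest diet effect that matters.

The improvement has only been judged qualitatively, so include some ordinarily recovered slices in your pilot. Avoid potency or onset endpoints, which leftover antagonist could distort.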